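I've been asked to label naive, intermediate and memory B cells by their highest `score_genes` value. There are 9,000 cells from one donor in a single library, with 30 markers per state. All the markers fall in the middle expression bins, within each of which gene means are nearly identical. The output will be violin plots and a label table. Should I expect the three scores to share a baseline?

Batch effects are the obvious fear, but a single library leaves no batches to differ.

I am, however, setting separate lists against each other, and any irrelevant trait that boosts one could hand it the win. With this function, that trait is usually extreme expression. Markers in the very wide top bin get unrepresentative controls, and the resulting offsets can funnel related states into one label.

That requires a gap between a marker's mean and its controls' mean. Mine all sit in narrow bins, so whichever controls are drawn will already match. I expect each score to average near zero across the cells, with no list starting appreciably ahead. I'll use the standard function, assign the highest label, and make the plots.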